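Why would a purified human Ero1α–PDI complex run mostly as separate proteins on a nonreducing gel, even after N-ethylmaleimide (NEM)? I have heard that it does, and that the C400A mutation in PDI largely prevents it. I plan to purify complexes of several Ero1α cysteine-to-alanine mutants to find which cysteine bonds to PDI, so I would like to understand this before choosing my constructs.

Cys400 is responsible for most of the separation. It is the resolving cysteine of PDI's a′ site, so it releases disulfide-linked partners. Expect around 15% linkage with it and around 90% without it, although the wild-type partners co-purify at about 1:1.

When it acts is less certain. The favored explanation is that most folded complexes carry the bond and lose it during unfolding in SDS. Cys400 might escape NEM by being buried, but that has not been demonstrated. The bond could also be a passing one that C400A makes permanent.

For your mapping, a weak starting band leaves little room to see a loss. Pair each Ero1α variant, including the unmutated one, with both wild-type and C400A PDI, co-expressing ERp57 to guard against misfolding. Check partner ratios in reduced lanes. For linkage, use 20 mM NEM for 10 minutes at room temperature, then nonreducing SDS buffer at 95°C for 5 minutes, and score the band at the wild-type complex's position.

Neither the ratios nor the C400A values give native bonding. Quote the wild-type percentage as a minimum, and pick candidate cysteines by loss of the band in the C400A series.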